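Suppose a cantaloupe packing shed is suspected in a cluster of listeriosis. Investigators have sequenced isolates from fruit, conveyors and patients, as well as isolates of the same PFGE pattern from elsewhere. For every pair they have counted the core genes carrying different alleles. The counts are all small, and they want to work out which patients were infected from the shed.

Start with a lineage spreading to several businesses. The shed's founder acquires s changes, and its descendants A and B acquire a and b more. An outsider, X, acquires x after splitting off. If every change affects a different locus, then:

d(A,B) = a + b

d(A,X) = a + s + x

Whenever b exceeds s + x, A is closer to the outsider than to its fellow member. A cutoff accepting that pair accepts X, and UPGMA can join X first.

Now add an outgroup, O. Individual branch lengths cancel in this expression:

d(A,X) + d(B,O) − d(A,B) − d(X,O) = 2s

What remains is shared ancestry. Neighbor joining exploits such cancellation by correcting for each isolate's overall divergence. Therefore, build that tree, root it on O, and provisionally include the clade containing shed isolates and linked patients.

Because s may be tiny, uncalled loci can erase it. Use assembly-based calls, alone or combined with assembly-free calls, ignoring missing loci pairwise. This idealized argument guarantees nothing for real data, so always confirm with whole-genome MLST or SNPs and exposure evidence.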